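How much RNA remains in a spider after years on a shelf in 95% ethanol? Many collectors would say none worth extracting, yet such specimens can yield thousands of coding sequences. Dehydration probably slows decay, and overlapping pieces are enough for assembly. More generally, conditions that end biological activity can leave particular molecular features intact.

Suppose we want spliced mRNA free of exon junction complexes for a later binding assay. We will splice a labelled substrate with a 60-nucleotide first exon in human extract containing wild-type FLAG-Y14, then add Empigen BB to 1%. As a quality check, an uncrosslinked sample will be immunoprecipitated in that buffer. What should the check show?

This plan also takes a severe treatment as proof that something has gone. The detergent is the counterpart of the years in ethanol, and the protein complex is what may persist. The difference is that the collector welcomes survival, whereas we would be carrying the complex into an experiment meant to lack it, and might wrongly conclude that it has no effect on binding.

Expect a clear band of spliced mRNA. For reasons particular to this complex, 1% Empigen does not dismantle it: eIF4A3 is closed around the RNA and held shut by MAGOH–Y14. Y14 therefore retrieves the message without a crosslink. The detergent removes only the looser kind of eIF4A3 association, that with splicing complexes, so it serves to identify deposited complexes. To obtain bare mRNA, digest with proteinase K and extract the RNA. Keep the Empigen pulldown, on a sample taken before digestion, as evidence that deposition occurred.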